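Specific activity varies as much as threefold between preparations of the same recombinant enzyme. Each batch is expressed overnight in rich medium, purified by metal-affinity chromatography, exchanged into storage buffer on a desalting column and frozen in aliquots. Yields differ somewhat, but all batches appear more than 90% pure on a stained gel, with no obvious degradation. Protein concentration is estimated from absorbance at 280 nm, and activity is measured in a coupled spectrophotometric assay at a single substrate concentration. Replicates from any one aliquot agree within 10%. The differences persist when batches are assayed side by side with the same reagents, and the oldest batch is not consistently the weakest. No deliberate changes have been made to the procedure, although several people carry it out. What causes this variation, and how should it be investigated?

The likeliest cause is a varying fraction of active enzyme, since a gel cannot distinguish it from inactive protein. Compare the best and worst batches in this order:

1. Check for soluble aggregates by analytical gel filtration. Overnight cultures vary in aeration and induction density, which affects folding. If the main peaks have equal specific activity, add gel filtration to the purification and induce at a fixed density at 18 °C.
2. If the enzyme needs a metal or cofactor, preincubate with it, because overexpression and purification can leave sites empty. Rescue means you should supplement the medium or reconstitute routinely.
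3. Test for oxidation with 5 mM DTT for 30 minutes, unless there are structural disulfides. If activity returns, include 0.5 mM TCEP throughout.
4. Check concentration by Bradford assay and a UV spectrum. An A260/A280 well above 0.6 suggests nucleic acid or bound nucleotide is inflating your estimate.
5. Desalt again, since overloaded columns let imidazole and nickel through. Mixing good and bad batches should give additive rates unless a free inhibitor is present. Occasionally an inhibitory host metabolite binds tightly enough to escape both checks. If your enzyme binds nucleotides, boil a concentrated, imidazole-free sample of each batch for one minute, spin, and compare the supernatants near 260 nm.

Also confirm that rates are proportional to enzyme concentration and unchanged by doubling the coupling enzymes.

If nothing explains it, have two people purify halves of one pellet, assaying before and after freezing, to separate culture effects from handling. Keep a good batch as a reference.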